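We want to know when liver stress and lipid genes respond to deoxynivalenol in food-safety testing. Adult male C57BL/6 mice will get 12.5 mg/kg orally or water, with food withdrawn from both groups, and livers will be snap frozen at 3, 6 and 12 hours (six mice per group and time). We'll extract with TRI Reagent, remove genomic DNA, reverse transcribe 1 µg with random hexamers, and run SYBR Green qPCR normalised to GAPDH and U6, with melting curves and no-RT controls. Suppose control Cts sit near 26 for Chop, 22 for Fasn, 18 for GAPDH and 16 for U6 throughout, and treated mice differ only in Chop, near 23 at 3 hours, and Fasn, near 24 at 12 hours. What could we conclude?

Starting in the animal, deoxynivalenol suppresses feeding, and reduced intake alone lowers Fasn. Withdrawing food from both groups removes that difference, while time-matched controls cover fasting and time of day. Altered gastric emptying or systemic inflammation could still contribute, but these would be part of the response to dosing.

From liver to cDNA, snap freezing preserves the RNA, and losses in extraction or reverse transcription should affect the references too. Random hexamers copy non-polyadenylated U6 as well as the mRNAs, while your no-RT controls and melting curves check for genomic DNA and stray products.

At normalisation, the concern is that treatment might change GAPDH or U6. To create these results, the references would have to move by two or three cycles. Instead, both hold steady at a fixed RNA input, despite being made by different polymerases. Your targets also move in opposite directions at different times, each while the other stays put, which a shared normalisation error cannot explain.

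You could conclude that, assuming near-doubling per cycle, this dose raises liver Chop mRNA about eightfold at 3 hours, with a return to control levels by 6 hours, and lowers Fasn mRNA about fourfold at 12 hours, with the fall emerging after 6 hours. That is an early, transient stress response followed by reduced expression of a lipogenic gene in fasted males. The true Chop peak could lie either side of 3 hours. The data would not establish ER stress specifically, changes in protein or liver fat, a causal link between the genes, or effects at much lower dietary doses.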